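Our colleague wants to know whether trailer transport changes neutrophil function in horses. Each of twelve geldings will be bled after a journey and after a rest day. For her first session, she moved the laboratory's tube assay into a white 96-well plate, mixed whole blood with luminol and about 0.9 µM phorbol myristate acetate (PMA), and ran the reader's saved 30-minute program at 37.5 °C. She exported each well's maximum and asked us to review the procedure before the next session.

Horse whole blood under these conditions gives its brightest signal at around 50–60 minutes, much later than the 10–15 minutes reported for several other mammals. Moving to a plate gives no reason to expect an early peak. The saved program will therefore stop during the rise, and its maximum will simply be a reading from the end of the run. It will understate both peak and total output, and a horse that responds slowly will look like one that responds weakly.

The essential correction is to record for at least 90 minutes. She should repeat the session as follows.

1. Begin within 30 minutes of bleeding, and get a neutrophil count from that draw.
2. Put 90 µl of 10⁻⁴ M luminol, 10 µl of heparinized blood and 10 µl of 10⁻⁵ M PMA in each test well. Give the matching control well buffer in place of PMA.
3. Hold the plate in darkness at 37.5 °C, limit evaporation, and read every 5 minutes for 90 minutes or more.
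4. Try a few geldings first and check that every curve turns downward. Lengthen the program if a maximum lies among the final readings. Check again after any change of species, PMA concentration or temperature.
5. Divide all readings by the neutrophil count, since transport can alter cell numbers as well as activity.
6. Specify the primary analysis in advance as a mixed model of the whole curves, with condition, time and their interaction, a random intercept per horse, and autoregressive errors within each run. Use AIC or BIC to decide whether age belongs in it.
7. Present peak height and area under the curve as secondary summaries, recognizing that they largely duplicate each other.

The expected timing rests on limited evidence and may depend partly on assay conditions, so her own pilot plate should settle the final run length. Any interpretation in terms of stress should remain tentative.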